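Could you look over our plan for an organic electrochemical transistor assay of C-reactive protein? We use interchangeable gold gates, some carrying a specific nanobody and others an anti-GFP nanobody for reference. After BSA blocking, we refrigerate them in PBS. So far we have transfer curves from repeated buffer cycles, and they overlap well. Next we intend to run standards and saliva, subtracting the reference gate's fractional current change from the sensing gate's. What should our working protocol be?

The most important change is to replace plain PBS storage with overnight lysozyme conditioning. A BSA-blocked reference gate can change potential on meeting protein, even when that protein rinses off. Your transistor converts the change into current, and subtraction makes it look like extra or missing analyte. Overlapping buffer curves cannot exclude this, nor can retained-mass measurements. Real binding may amount to only ten or so millivolts, so a few matter.

1. Couple the nanobodies in buffer containing 0.1% BSA. Wash with that buffer, then with 1× PBS.
2. **Keep every gate, sensing and reference, overnight at 4 °C in 10 nM lysozyme (about 0.14 µg/mL) in 1× PBS.**
3. Wash with 1× PBS and leave in blank sample buffer for 15 minutes at room temperature.
4. Rinse with 0.001× PBS and take baseline curves in it.
5. Apply each sample for 15 minutes at physiological ionic strength, then rinse and read in the same way.
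6. Run all standards and analyte-free matrix over spare references, with and without conditioning. Conditioned ones should stay inside the blank scatter. If untreated ones do too, you can omit the soak.
7. Graph each gate's change before subtracting, and check that the sensing gate supplies the dose dependence.
8. Verify that conditioned sensing gates still detect the target. Try unrelated proteins on them too, since different nanobody surfaces can shift in opposite directions.
9. Place your cutoff three standard deviations past the mean of protein-exposed references, in the direction of binding.

The recipe rests on one surface chemistry and few proteins, and its mechanism is unknown. Clinical samples may still occasionally move a reference, so keep watching yours in saliva. Also, C-reactive protein is acidic and could associate with positively charged lysozyme. If that interferes, screen other dilute protein blockers for one that quiets the reference and preserves binding.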